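Dear colleague,

Seeing mutant and normal mice respond alike to immunisation, you might decide that the missing gene has no say in competition between B cells. But if the injected protein is crowded with a small chemical tag, tag-binding cells win overwhelmingly in both. With fewer tags, rivals coexist and the gene's influence shows. A lopsided contest tells you little about what can tip it, which brings me to your project.

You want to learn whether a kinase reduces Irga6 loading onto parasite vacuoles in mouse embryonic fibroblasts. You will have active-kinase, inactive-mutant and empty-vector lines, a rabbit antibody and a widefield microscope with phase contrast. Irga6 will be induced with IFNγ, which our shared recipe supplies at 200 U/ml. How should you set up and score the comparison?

Here too, you choose the strength of one contestant, and an overwhelming favourite will hide any modest handicap. IFNγ corresponds to tag density: at the recipe's dose, induced protein probably outnumbers what a limited kinase can modify. You could wrongly declare the kinase idle. And if you merely count positive vacuoles, those with half a coat will be tallied alongside those with a whole one.

Since strong induction and counting can each hide reduced loading, change both. Treat control cells for 24 hours with 0, 0.1, 0.3, 1, 3, 30 and 200 U/ml. Look for the weakest reliable loading near 0.3, though the evidence for that figure is slim. Compare your three lines there, on the slope and at 200, confirming similar Irga6 expression. Find 20–40 vacuoles per condition in phase contrast, then measure each one's fluorescence above background at a constant, unsaturated exposure.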